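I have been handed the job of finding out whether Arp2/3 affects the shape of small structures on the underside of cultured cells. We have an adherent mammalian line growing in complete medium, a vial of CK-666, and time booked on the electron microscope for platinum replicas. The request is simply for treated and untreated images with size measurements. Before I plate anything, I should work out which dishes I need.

Dosing the growth medium would be easiest, but 2–10% serum leaves lots of branched actin despite the drug, and I would underestimate its role. I'll give the cells about 18 hours in 0.1% serum, then 4 hours of 200 µM CK-666, still at 0.1%. Starvation can alter these structures too, so my comparison needs equally starved vehicle dishes. Support for this regimen is only qualitative, so I'll count how often the structures touch branched networks in each group's micrographs. Unless most treated ones lack them, I can't trust a negative result.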